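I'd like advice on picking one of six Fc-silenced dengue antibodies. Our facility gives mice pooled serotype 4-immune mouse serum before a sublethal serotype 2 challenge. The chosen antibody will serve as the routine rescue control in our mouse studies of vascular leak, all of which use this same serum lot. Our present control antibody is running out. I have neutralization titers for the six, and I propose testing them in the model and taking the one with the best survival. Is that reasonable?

Yes, go ahead. The source of the enhancing serum becomes a problem when antibodies are selected against one repertoire and then expected to work against another. That happens when mouse serum is used to eliminate treatments meant for patients, since a candidate that fails there may protect against human serum. Your antibody will be used in mice against the very lot you are screening with. Failure against that lot is a sound reason for rejection, and human sera would add nothing to this decision.

1. Use the serum volume and challenge dose already established for this lot. Match the strain and age of the animals to those in your vascular leak work.
2. Randomly assign mice to the six candidates, a nonbinding Fc-silenced antibody, and your present control. Include a group that receives nonimmune mouse serum. Fix group sizes and humane endpoints beforehand.
3. Give serum on day −1, challenge on day 0, and treat on day 1. Give every antibody at the dose you intend to use routinely.
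4. Have someone unaware of the assignments record weight, clinical signs, and survival over your normal observation period.
5. Inspect the controls before reading anything else. Mice given nonimmune serum or your present antibody should live, while those given immune serum and the nonbinding antibody should reach their endpoints. Otherwise, find the fault and repeat the run.
6. Rank the candidates by survival, and drop those that fail. Settle ties by clinical scores and reliability of supply. Do not let neutralization titers overrule survival, particularly if the antibodies bind different epitopes.
7. Confirm the winner in an independent run, because a small group can look good by chance. Include your usual leak measurement to make sure it responds to treatment.

Record the serum lot beside the antibody in your protocol, and confirm rescue again when that lot is eventually replaced.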